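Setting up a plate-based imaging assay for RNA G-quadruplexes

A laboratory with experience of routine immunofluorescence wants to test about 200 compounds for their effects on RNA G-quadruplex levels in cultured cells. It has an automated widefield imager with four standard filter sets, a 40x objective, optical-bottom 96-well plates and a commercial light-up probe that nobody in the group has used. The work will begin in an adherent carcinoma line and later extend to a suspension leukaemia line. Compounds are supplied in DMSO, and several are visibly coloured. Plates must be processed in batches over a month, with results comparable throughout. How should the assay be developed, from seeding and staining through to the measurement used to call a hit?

Develop a fixed-cell assay that measures mean cytoplasmic probe intensity, normalised to DMSO wells on each plate. First check the probe against the filters. QUMA-1, for example, excites near 555 nm and emits near 660 nm, so standard Cy3 and Cy5 sets both fit poorly and a mixed set may be needed.

Seed about 5,000 to 10,000 cells per well for 70% confluence at fixation, filling edge wells with buffer. Treat at 10 µM for 4 to 6 hours to limit toxicity, with DMSO matched at 0.5% or less. Wash, fix in 4% PFA for 15 minutes, and stain with Hoechst and probe in RNase-free buffer. In a pilot, titrate the probe (roughly 0.25 to 2 µM), compare with and without 0.1% Triton, and check signal stability over the reading time.

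Confirm that RNase removes the signal, DNase largely spares it, and a quadruplex ligand such as pyridostatin competes. Aim for a Z′ near 0.5 between untreated and RNase wells, although this only establishes the technical window.

Image about nine fields per well at fixed exposure, correct illumination and background, and measure a cytoplasmic ring around each nucleus. Take the well median from at least 300 cells. Use foci counts only if the pilot resolves them reproducibly.

Run two independent replicates, with eight scattered DMSO wells plus RNase and no-probe controls per plate. Keep one aliquoted probe lot, a narrow passage range and a constant staining-to-imaging interval. Call hits beyond three robust standard deviations from DMSO in both replicates, flagging cell losses above 30%.

Image compounds without probe to catch fluorescence. Retest hits by dose response, with a total RNA stain, and by addition after fixation, which exposes quenching or probe displacement. Confirm independently, for example with BG4 staining.

For the leukaemia line, stain in suspension, spin onto poly-D-lysine plates and revalidate. Flow cytometry is better if the cytoplasm is too thin to segment.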